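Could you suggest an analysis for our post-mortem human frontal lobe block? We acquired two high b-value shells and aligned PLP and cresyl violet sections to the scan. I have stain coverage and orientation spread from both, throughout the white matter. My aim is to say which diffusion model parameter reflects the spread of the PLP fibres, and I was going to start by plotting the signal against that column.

Regress each shell's spherical mean and anisotropy on all four centred stain measures together, with an intercept. Then compare the PLP spread coefficients with simulated changes in each parameter.

Where fibres spread, myelin coverage usually falls. Your single-column plot would inherit a slight mean shift from that fall, which can make extra-axonal space replacing axons look nearly certain, because both explanations lower anisotropy similarly. True dispersion leaves the mean unchanged.

This has had little testing, so check the correlation between spread and coverage, and see whether adjustment changes your winner.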